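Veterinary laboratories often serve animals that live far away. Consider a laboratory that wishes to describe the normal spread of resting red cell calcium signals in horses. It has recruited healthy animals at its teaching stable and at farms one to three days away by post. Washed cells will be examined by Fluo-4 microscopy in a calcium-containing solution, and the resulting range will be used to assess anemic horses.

A useful range requires cells that arrive with their energy supply and membranes intact. Supply the farms with citrate-phosphate-dextrose-adenine (CPDA) tubes and packaging that holds 4°C. Have each tube filled to capacity, cooled without delay and insulated from direct contact with ice packs. Ordinary citrate tubes lack the necessary nutrients.

Posting heparinized blood unchilled is tempting because it leaves calcium and ion pumps undisturbed at first. However, continued metabolism drains glucose and ATP, and the cells become permeable to calcium, as they also do in warm EDTA. The range would shift upward and could conceal abnormal animals. By contrast, a chelating anticoagulant in itself scarcely moves the resting signal.

Prepare the cells in solution containing glucose and calcium, image at a fixed time on the equilibration plateau, and check for hemolysis.

These recommendations derive from limited work on human blood, with mixed findings between laboratories. Confirm them at the teaching stable by expressing readings after one, two and three days of chilled, intermittently shaken storage as fractions of each horse's fresh reading. Admit only transit times that change those values little.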